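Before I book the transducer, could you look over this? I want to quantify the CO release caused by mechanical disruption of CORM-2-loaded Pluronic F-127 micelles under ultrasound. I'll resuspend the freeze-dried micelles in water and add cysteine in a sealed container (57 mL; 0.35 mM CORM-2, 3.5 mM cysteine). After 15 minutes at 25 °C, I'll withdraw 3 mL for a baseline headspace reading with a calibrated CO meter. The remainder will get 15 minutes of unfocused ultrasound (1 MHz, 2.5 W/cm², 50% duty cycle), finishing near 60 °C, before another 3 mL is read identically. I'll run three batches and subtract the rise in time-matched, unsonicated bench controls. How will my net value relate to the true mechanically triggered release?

Subtracting the bench control removes only the CO that would have formed near 25 °C. The sonicated sample also warms by about 35 °C, so the background cancels only if it is insensitive to temperature.

That is unlikely here. Cysteine-driven release from CORM-2 is a chemical reaction, and a rough doubling per 10 °C would make it about tenfold faster by the end, or several times faster averaged over the run. Pluronic assembly and cargo exchange are also temperature dependent, so cysteine's access may change without any mechanical disruption. Warming and acoustic degassing additionally move dissolved CO into the headspace, although this is probably secondary because CO is already poorly soluble. The thermal contribution could rival or exceed the mechanical one.

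The net value will therefore most likely overestimate mechanically triggered release, and could be clearly positive even if there were none. The size of the excess cannot be recovered from these controls. Before booking, arrange to cool the sonicated vessel to near 25 °C while logging its internal temperature, or subtract an unsonicated control driven through the same heating curve. Use identical vessels and headspace volumes, and equilibrate both at the same temperature before sampling.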